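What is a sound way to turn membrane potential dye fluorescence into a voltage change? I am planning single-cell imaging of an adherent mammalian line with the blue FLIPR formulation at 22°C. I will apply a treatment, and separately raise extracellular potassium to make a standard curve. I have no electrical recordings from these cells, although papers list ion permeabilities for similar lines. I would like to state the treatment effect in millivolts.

When potassium dominates a cell's potential, voltage rises linearly with the logarithm of external K⁺. The logarithm of this dye's fluorescence is in turn approximately linear in voltage, so a log-log plot gives its sensitivity without any permeabilities.

That is useful, because published permeabilities in the Goldman-Hodgkin-Katz equation understate changes by a third to a half in some HEK cultures. The potassium-only Nernst fit lands within about 10% of voltage clamp in the same cultures. Whether that agreement is all down to potassium dominance or owes something to errors cancelling, you would take the same steps.

1. Start at a reference K⁺ concentration, Kr, of 4–5 mM. Prepare three or four standards above 10 mM, reaching about 120 mM. Replace Na⁺ with K⁺, and keep dye and quencher identical.
2. Measure baseline fluorescence, F0, and each plateau, F, after roughly 30 seconds. Subtract background from both.
3. Regress ln(F/F0) on ln(K/Kr) for the raised standards only. Include an intercept, since cells deviate from Nernst near resting K⁺.
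4. Take the slope as the apparent charge, |z|, and compare it with the voltage-clamp value of about 0.7.
5. If the fit passes, calculate ΔV = (25.4 mV/|z|) × ln(F/F0) for your treatment.

Give step 4 the most attention, and repeat the fit for each preparation. Some lines, HEK293T and CHO among them, can move only half as far as Nernst predicts, or less. A slope well beneath 0.6 therefore warns that your answers could be inflated by a factor of two or more. A slope of at least 1 is grounds to suspect answers that are too small.

If you get either of those slopes, or a curve, measure the potential electrically before publishing a number. If you get a straight line near 0.6–0.7, adopt it as your working calibration and convert the treatment responses.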